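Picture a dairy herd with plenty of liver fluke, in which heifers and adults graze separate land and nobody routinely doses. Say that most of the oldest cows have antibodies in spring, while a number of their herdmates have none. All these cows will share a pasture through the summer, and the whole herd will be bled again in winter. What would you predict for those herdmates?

They may all stay negative. That happens in some heavily infected Danish herds, where the old cows are probably still carrying flukes from their heifer years. So you cannot forecast new infections from old positives, and antibody levels or faecal tests alone won't tell you when those cows were infected.

To find out in your herd, trace grazing and treatment histories, then retest the untreated negatives about four weeks after housing, covering any dry-cow pasture too. If they remain negative, risk was low that season, so investigate the heifer land. If they convert, include the cows and their grazing in control.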